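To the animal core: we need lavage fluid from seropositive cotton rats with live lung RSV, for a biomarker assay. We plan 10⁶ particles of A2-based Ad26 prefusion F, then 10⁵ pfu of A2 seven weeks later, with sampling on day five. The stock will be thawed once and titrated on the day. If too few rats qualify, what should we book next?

A weak stock is the usual suspect, but same-day titration will tell you what went in. The difficulty is that you are asking for failures among successful responders. When nearly any detectable response is enough to protect, weakening the treatment mostly creates nonresponders, and strengthening the test leaves the responders standing.

That is how this vaccine behaves against A2. Expect only about one rat in a hundred to qualify, so another matched round would probably use a cohort without supplying your assay.

Please don't book 10⁶ pfu. That increase yields almost no lung breakthrough in seropositive rats and tends to add alveolitis, which could muddy your biomarkers. What works in this model is a mismatched challenge together with a barely immunizing dose.

We would keep your schedule, substitute RSV B Wash 18537 at 10⁵ pfu, and reduce the vaccine to 2×10⁵ to 6×10⁵ particles. Your present dose cross-protects too well for the strain change to suffice. Let us first pilot your lot, favouring the low end and aiming for about three quarters seroconversion, then size the order from the fraction with both antibodies and lung plaques.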